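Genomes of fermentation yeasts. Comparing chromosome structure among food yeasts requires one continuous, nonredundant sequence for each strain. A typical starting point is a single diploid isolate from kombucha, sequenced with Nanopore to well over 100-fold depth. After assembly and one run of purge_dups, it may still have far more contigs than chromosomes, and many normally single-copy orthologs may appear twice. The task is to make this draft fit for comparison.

Both symptoms can stem from heterozygosity. Where homologous chromosomes differ greatly, the assembler writes out both versions and ends the neighbouring contigs. Deleting the extra version, or haplotig, leaves those neighbours disconnected. Withholding its reads allows the region to be assembled in one piece.

Each round has three operations. Label haplotigs with purge_dups, assign reads across the complete unpurged assembly using LAST and last-split, and rerun Flye from the beginning on every read not assigned to a haplotig. Because filtering roughly halves local depth, choose new purging thresholds each round. Stop when no haplotigs remain.

Then treat every saved round as a candidate, since the final one may not be best. Favour high contig N50 together with few duplicated BUSCO orthologs, reject appreciable gene loss, and polish the winner. Remapping all original reads should show largely full depth.

The technique is unproven in yeasts, so keep the singly purged draft as a control. It is inappropriate when both haplotypes are wanted or when half the coverage would not support assembly.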